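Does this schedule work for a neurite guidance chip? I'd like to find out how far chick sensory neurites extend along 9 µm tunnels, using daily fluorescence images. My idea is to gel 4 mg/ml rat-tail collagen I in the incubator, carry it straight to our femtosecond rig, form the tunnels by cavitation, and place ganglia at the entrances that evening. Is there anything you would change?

The words that catch my eye are "carry it straight". With that collagen, tunnels of cellular width made in a newly set gel close up when the laser's bubbles collapse, and your neurites would have no lumen to follow. This happens before any cells arrive, so using neurons makes no difference. The same tunnels stay open when the gel is a day old at writing. Prepare the chips one day ahead, keep them wet with buffer for 24 hours, and then make the tunnels and add your ganglia.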